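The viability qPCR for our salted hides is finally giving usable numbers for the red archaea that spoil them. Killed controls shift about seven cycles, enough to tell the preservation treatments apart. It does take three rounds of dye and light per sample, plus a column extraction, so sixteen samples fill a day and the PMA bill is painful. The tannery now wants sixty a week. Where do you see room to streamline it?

I'd target the three rounds, which may be compensating for salt weakening PMA binding and the cells' S-layer hindering entry. Wash off hide debris in brine, pellet the cells and resuspend in magnesium-free 2 M NaCl, 25 mM KCl and 15% sucrose. Lower salt risks lysis. Add EDTA to 5 mM (20 for biofilms) for ten minutes to loosen the S-layer, checking that live rods round up. Then compare one and two rounds of 50 µM PMA. Amplify about 580 bp, since short targets often escape blocking.

This suits Halobacterium, but other species or stressed survivors may be damaged, and rigid-walled Halococcus may not respond. Accept only conditions that preserve both live signal and your seven-cycle shift. Otherwise, try roughly 20, 15 and 12% salt with magnesium and no EDTA.

Resuspending in 100 µL instead of 500 cuts dye use fivefold, and a blue LED plate illuminator lets you treat twenty samples together, even if three rounds remain necessary.

For extraction, try pelleting, lysing in water and heating at 95°C for ten minutes. Check inhibition with a spike and compare against columns on a dozen hides. Halococcus resists water lysis, so add bead beating if yields fall.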